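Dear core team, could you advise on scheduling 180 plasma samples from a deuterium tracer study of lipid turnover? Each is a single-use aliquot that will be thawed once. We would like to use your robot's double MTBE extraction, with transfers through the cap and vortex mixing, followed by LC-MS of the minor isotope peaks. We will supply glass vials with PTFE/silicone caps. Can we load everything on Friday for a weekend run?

Repeated freezing and thawing is what we are most often asked about, and your single-use aliquots dispose of that.

The schedule depends instead on a seal that is pierced and then splashed. An unreactive coating can only shield its support until something ruptures it, after which the support sheds into the solvent.

Our needle would crack your caps' PTFE, and MTBE would carry silicone into the extracts. The resulting polysiloxanes can suppress ionization, pushing faint isotope peaks below detection and costing you the samples with the least labeling.

Please send plain PTFE discs instead, which ordinarily give less than a hundredth of the polysiloxane signal. We will run them with a conical side-port needle, because blunt needles can punch fragments into the syringe. They work well but stay open once pierced, so don't plan on leaving pierced vials over the weekend. Book small batches, held at about 4°C and processed promptly, with internal standards distinguishable from your tracer added beforehand. We will weigh pierced trial vials across the longest proposed wait, and set the batch size from the evaporation that we find.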